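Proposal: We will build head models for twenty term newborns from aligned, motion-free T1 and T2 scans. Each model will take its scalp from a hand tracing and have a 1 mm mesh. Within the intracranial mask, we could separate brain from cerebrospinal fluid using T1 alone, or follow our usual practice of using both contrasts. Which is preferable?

Review: Movement between scans is the obvious concern, but yours are aligned. I paused longer over feeding two images into one estimate, since an image that shows a boundary faintly may displace one that its partner shows well. That is probably why adding T2 to FSL Betsurf worsens neonatal scalp surfaces, for which T1 thresholding is the better start.

For that to happen, however, T2 must have a say in where the scalp lies. Your scalp is traced by hand, and the second contrast acts only inside the intracranial mask, so it cannot move the outer surface. Inside that mask, its bright fluid signal is useful information. Use both contrasts, as you normally do.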